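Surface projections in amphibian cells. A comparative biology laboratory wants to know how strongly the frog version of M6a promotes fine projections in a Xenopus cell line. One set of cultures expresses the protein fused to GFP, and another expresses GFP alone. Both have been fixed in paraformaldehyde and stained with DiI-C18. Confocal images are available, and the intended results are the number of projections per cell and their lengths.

Such measurements arise by following a fluorescent line until it disappears, so each recorded length depends on what survived preparation and how far the label reached. Induced tubules may be only 100–200 nm wide, and DiI can fill them incompletely. Because they occur mainly in the overexpressing cells, equal staining can produce unequal errors and shrink the effect. Phalloidin also misses their actin-poor ends. The staining evidence is qualitative and limited to one protein, so frog cells need their own check.

1. Take the fusion tag as the reference for tubule extent. Give controls the same tag on a surface membrane protein that does not tubulate, and trace that channel throughout. Soluble GFP is unsuitable because tubules hold little cytoplasm, and membrane-anchored GFP requires validation.
2. Measure tag-channel counts and lengths in both groups while alive and again after fixation. Paraformaldehyde can shorten protrusions or roughly halve their number, although losses for M6a are unmeasured. If either quantity decreases, use fast, gentle live imaging.
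3. Where a common stain is required, use NBD-C6-sphingomyelin, which fills tubules more completely. Switch both constructs to a red tag, since NBD overlaps GFP. Fix for 30–60 minutes in 4% paraformaldehyde, stain at 5 µM in PBS for 1–3 hours at room temperature, and rinse gently without detergent.
4. Trace stain and tag independently in the same cells, paying particular attention to the longest tubules. Detection equals stain count divided by tag count. Coverage equals stained length divided by tagged length for matched tubules. If either falls short of one by more than repeat-tracing error, change labels or optimize and revalidate. These ratios cannot reveal fixation losses, which affect both channels.
5. Scan quickly and compare repeated frames, because even fixed tubules can tremble. Add any antibody against the protein only after fixation, as it can collapse live tubules.
6. Count projections above a preset length, such as 5 µm, starting with about 30 cells per construct. Retain all lengths if short projections matter, and score detached fragments separately. Avoid calling the projections filopodia, since many may be retraction fibers.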